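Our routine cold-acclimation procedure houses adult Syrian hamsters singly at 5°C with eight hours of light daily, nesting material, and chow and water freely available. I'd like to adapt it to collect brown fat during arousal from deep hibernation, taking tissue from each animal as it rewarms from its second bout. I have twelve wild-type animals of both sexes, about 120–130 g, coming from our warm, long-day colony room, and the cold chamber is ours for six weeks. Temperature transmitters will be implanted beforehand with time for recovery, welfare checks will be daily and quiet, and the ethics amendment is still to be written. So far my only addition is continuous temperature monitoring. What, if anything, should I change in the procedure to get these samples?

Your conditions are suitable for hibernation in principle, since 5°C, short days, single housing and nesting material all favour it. What matters, though, is whether they will start within six weeks while food is unlimited. For a facultative hibernator, plentiful chow makes staying warm affordable, so the feeding that suits cold acclimation may delay the state you want.

That argument only makes food a suspect. How much it matters had to be found by trial: the wait with free feeding is commonly about three months, but falls to roughly one when rations are stepped down after cold acclimation. Your animals are within the 115–135 g range that tends to sustain repeated bouts.

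I would give them three weeks of your present conditions, since restricting earlier appears to make continued cycling less reliable. Remove stored food, then offer 10 g on day 21, 5 g on day 22 and 3 g each day afterwards, with water always available. Look for the first deep temperature drops around day 31. These timings have a narrow evidence base, so let the telemetry confirm them and alert you as each animal rewarms from its second bout.

Write the restriction into the ethics amendment, with agreed limits on weight loss and time in torpor, because failed arousal can be fatal. During your quiet daily visit, watch each torpid animal long enough to confirm breathing.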